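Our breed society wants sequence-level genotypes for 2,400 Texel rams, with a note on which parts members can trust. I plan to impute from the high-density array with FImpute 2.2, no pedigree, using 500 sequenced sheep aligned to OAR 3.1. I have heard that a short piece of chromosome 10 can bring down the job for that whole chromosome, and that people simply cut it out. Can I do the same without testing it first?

Yes. With your setup, FImpute can abort chromosome 10 even after standard variant filtering, and removing 70–74 Mb lets it run.

The note for members takes more work, because a finished job can contain very badly imputed stretches. Overall accuracy can exceed 0.9 while several megabases sit below 0.7, as happens with Minimac3 at the major histocompatibility complex, around 25–28 Mb on chromosome 20.

Split your 500 sequenced sheep into five groups of 100. Reduce one group to the array markers, impute it from the other 400, and repeat for each group. For every variant absent from the array, correlate imputed with sequenced genotypes, then average the correlations in non-overlapping 1-Mb windows. List the windows that lie well below the others, with 0.7 as an approximate line.

Send the society all the autosomes, with chromosome 10 at 70–74 Mb declared unimputed. Leave the other weak windows in the files, and attach the list so that members know where to be careful.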